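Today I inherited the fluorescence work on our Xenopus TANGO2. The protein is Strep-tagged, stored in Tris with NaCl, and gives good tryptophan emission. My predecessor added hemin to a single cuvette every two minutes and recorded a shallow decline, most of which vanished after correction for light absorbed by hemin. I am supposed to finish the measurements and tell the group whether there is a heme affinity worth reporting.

A titration assumes that each addition has equilibrated, and I can't assume that here. A TANGO2-family protein can sit with ferric hemin for more than four hours before its Soret band shows, whereas dithiothreitol (DTT) can make the band come earlier and rise higher. Using a fluorometer won't make the complex form any faster.

So my first job is to vary time and reductant. I'll combine protein and hemin at 10 µM each, giving one set 5 mM fresh DTT and the other none. Each set needs protein alone and hemin alone aging beside it, particularly as DTT can degrade heme in air. I'll store them in darkness at 20 °C and read at the start, at half an hour, and every hour up to six.

At each point I'll also take an absorbance spectrum, both to update the inner-filter correction and to watch for control-subtracted growth near 412 nm. The expected delay rests largely on one bacterial protein, so ours may differ. If the signals level off, I'll titrate in separate tubes using that wait and the better buffer. For now, my report can only say that slow or reductant-dependent binding is untested.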